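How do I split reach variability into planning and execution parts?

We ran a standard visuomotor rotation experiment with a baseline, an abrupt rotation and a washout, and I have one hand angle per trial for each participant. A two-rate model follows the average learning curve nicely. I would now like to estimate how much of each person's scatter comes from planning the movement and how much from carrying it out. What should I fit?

Let the fast state's planning noise grow with that state. Variability rises during early learning, and constant variances tend to overstate execution noise and understate planning noise, even when the mean curve looks right.

With required compensation u, use:

```
y = x_s + x_f + v, Var(v) = σ²
x_i,next = a_i·x_i + b_i(u − y + qv) + w_i
Var(w_s) = s², Var(w_f) = s² + κ²x_f²
```

Here q, between zero and one, is the anticipated fraction of execution noise. Maximize each person's likelihood with a Kalman filter that lets v enter both equations, replacing x_f² with its predicted mean squared plus its variance.

Also fit two κ = 0 rivals, with execution variance either constant or σ² + λ²(previous error)². Support for fast-state scaling is modest, and AIC may barely separate them. Subtract each person's noise-free trajectory, compute residual variance and lag-one autocovariance in 21-trial moving windows, and compare group averages with identically processed simulations. Planning noise persists, raising autocovariance early in learning, whereas execution noise provokes opposite corrections, lowering it.

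If scaling wins, report σ², s², κ, q and trial-averaged fast planning variance.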